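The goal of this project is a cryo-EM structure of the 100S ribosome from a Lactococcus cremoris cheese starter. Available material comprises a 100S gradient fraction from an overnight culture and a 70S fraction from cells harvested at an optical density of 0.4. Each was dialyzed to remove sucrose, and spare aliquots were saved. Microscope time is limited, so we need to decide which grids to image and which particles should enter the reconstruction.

Imaging time will go to both fractions, because the 70S material may be rich in true dimers. Lactococcal hibernation promoting factor (HPF) is the long form, which binds to itself. A single ribosome carrying an HPF dimer has a spare binding domain that probably recruits a vacant ribosome after fractionation. Reserving this fraction as a blank could waste many usable particles.

1. We will screen both dialyzed samples for monomers and dimers. Similar micrographs will not by themselves imply a sample mix-up.
2. Should a dimer-free reference be needed, we will use a strain lacking HPF or its C-terminal dimerization domain.
3. Dimers (D) and monomers (M) will be annotated by hand in a subset of each dataset. The share of ribosomes in dimers, 2D/(2D+M), will be reported for the grid only, since it may differ in cells.
4. Automated picks will be checked against these annotations. Dimers have little central mass, so picks can land off center, and classification may leave monomers behind. If so, we will pick manually.
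5. We will require a recurring 30S–30S contact to exclude chance neighbors, while allowing conformations that differ by tens of degrees.
6. Dimers from both fractions will be classified together with source labels retained, and pooled if the sources mix across classes.
7. Refinement will use a soft mask around one ribosome or subunit, because movement between partners blurs a whole-dimer map.

The evidence for late pairing is narrow, and the step at which it happens is unknown. If the 70S grids show dimers, we will run a dialyzed aliquot on a second gradient and test for HPF by immunoblot. A new 100S peak would establish that dimers were present before freezing.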